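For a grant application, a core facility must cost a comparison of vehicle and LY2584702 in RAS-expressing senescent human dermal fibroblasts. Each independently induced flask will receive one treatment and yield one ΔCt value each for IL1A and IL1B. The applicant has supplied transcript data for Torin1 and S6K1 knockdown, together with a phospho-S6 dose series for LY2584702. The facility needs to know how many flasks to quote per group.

Quote for a slight reduction, such as 20%, using about 19(σ/δ)² + 2 flasks per group.

Here σ is the within-group standard deviation of ΔCt. Two independent means of n flasks differ with variance 2σ²/n. Reaching 80% power at two-sided α = 0.025 for each gene requires a true shift δ of 3.08 standard errors. Hence n = 2 × 3.08² × (σ/δ)², plus about two because σ is estimated. Since amplification doubles the template each cycle, a fractional decrease r produces δ = −log2(1 − r).

The supplied data would exaggerate r. Knockdown of either kinase reduces cytokines while scarcely affecting S6 phosphorylation, and LY2584702 blocks that phosphorylation with little effect on IL1A or IL1B. The dose series thus establishes drug activity without promising a response like that to knockdown or Torin1.

Taking σ = 0.5, a halving needs seven flasks per group, but 20% needs about 48. That 20% is an assumption based on thin evidence from one model, and the change could be undetectable. Pilot the drug in split inductions, which also shows whether pairing would save flasks.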